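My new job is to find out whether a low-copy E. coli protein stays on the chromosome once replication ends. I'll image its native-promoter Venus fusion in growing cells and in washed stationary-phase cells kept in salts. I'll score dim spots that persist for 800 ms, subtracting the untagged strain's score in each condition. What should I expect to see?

That subtraction compares a whole package with nothing. Anything caused by the packaging will be assigned to the contents. I remember that acid and base, fed into a shallow well to switch a surfactant, make vortices even when no surfactant can form, possibly by buoyancy.

My equivalent of the feeds is Venus. I could see spots in both conditions and announce that the protein stays bound, when it never bound at all. Analogy won't give me the size, but unfused Venus is known to be capable of stationary, fork-like spots in about 30% of cells, with untagged cells below 1%.

Since reports conflict, I'll measure that here. I'll remove the target's coding sequence, leave Venus under the same expression signals, and image this strain in both conditions, confirming that the starved cells aren't growing. Only an excess over it counts. One confined to growing cells suggests replication-linked binding, while one that persists could be DNA binding or slow diffusion. Tagged HolA and DnaX, with known stoichiometries, will show my detection limit.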